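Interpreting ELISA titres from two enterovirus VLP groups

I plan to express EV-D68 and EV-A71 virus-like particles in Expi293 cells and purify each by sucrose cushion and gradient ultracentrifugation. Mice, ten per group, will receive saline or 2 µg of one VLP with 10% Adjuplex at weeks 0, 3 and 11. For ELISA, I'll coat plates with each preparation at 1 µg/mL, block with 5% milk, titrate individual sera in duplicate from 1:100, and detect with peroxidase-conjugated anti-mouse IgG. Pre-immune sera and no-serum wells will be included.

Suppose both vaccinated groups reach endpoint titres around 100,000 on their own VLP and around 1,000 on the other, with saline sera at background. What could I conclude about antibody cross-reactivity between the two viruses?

Let's imagine we report 1% cross-reactivity, it proves wrong, and every control was clean. Saline and pre-immune sera tell us that immunisation induced the binding, and no-serum wells clear the conjugate. None tells us which component of the coating is being recognised.

Working backwards, we reach the shared production step. Both preparations come from Expi293 cells, and sucrose gradients can carry along human proteins, complexes and vesicles. We inject those three times with adjuvant, then coat the plates with the same contaminants. Would there be enough? At an illustrative 5% impurity, each dose contains 100 ng of foreign protein, and we only need a hundredth of the homologous titre. That is entirely plausible, and it would give just this reciprocal pattern.

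We might also have real binding to conserved capsid sequences exposed when particles distort on plastic. That could supply a titre of 1,000 too, while saying little about intact virions.

So we can conclude that both preparations are immunogenic and that binding is largely preparation-specific, but we cannot assign the 1,000 to cross-reactivity between the viruses. Host-cell antibodies could explain all of it. Let's coat with equivalently purified material from mock-transfected cells, and preabsorb the sera with Expi293 lysate and mock material, checking that homologous titres survive. If the heterologous signal disappears, it was host-directed. If it persists, and soluble, intact heterologous VLP from an unrelated host competes it away, we have evidence for shared capsid epitopes. Cross-neutralisation would still need its own assay.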